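Why would a trusted dose suddenly do almost nothing? One gene delivery vector nominally uses two receptors, but its measured strength on ordinary cells mostly reflects just one. Human cells carrying only the other take up a tiny fraction of the predicted amount.

Microscopists meet something similar on adopting a faster calcium indicator. Its peaks can fall well short of inherited norms, partly because frames miss them and probably because signals accumulate less. Normal neurons then seem feeble.

In each case, a number that described one class was treated as universal, and dragged the forecast toward that class.

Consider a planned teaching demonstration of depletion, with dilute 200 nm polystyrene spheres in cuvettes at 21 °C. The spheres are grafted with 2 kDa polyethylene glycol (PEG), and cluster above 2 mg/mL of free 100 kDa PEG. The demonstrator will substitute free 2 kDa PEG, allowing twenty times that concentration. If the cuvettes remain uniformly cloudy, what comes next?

The long-chain recipe corresponds to the ordinary cells and the older indicator. Even with a generous allowance, it anchors the dose too low, and a sound demonstration could be scrapped.

The next move is a higher range. It is a particular fact about these spheres, though sparsely documented, that 2–8 kDa PEG needs 40–50 times the mass concentration of 100 kDa PEG. Onset is therefore around 80–100 mg/mL, perhaps because the soft coat admits small coils and masks their attraction. Make the stock 300 mg/mL, since 200 barely reaches onset after mixing with an equal volume of beads. Try 60, 80, 100, 125 and 150 mg/mL with a blank, going higher if necessary, and look for material settling quickly to the bottom.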